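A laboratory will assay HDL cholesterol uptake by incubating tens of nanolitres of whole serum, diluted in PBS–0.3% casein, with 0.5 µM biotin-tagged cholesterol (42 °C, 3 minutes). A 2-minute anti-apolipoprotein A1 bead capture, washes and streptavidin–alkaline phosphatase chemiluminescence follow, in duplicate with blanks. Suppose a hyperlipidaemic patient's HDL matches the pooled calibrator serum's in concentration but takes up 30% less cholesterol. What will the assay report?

Let's draw the tube with HDL, LDL, VLDL, casein and probe all together, because we only select HDL after the incubation. The patient has more apoB lipoprotein than the pool, and that could push our reading in either direction.

First, those particles could take probe away from HDL. As a rough estimate, 50 nL of serum in 100 µL is a 2,000-fold dilution, giving a few tenths of a microgram of lipoprotein alongside 300 µg of casein and 50 pmol of probe. Lipoproteins bind sterol much better than casein does per unit mass, so we cannot assume that competition is zero. However, casein provides a large carrier reservoir, and three minutes at this dilution should favour initial uptake, with each particle loading fairly independently. To turn a reading of 70% into 55%, the patient's extra lipoprotein would have to cut the available probe by about a fifth beyond any depletion in the pool. That seems unlikely in ordinary hyperlipidaemia, although it becomes more credible with extreme triglycerides.

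Second, labelled LDL or VLDL could ride onto the beads and hide the deficit. To erase it, they would have to add signal equal to 30% of the pool's HDL signal. But we capture through apoA1, which LDL essentially lacks and VLDL carries very little of, and then we wash in a casein-blocked system. Chylomicrons carry some apoA1, but normally only a tiny share of the total. We would expect little carryover.

With HDL concentration matched, we should therefore get about 70% of the pooled calibrator's value after blank subtraction, correctly reporting roughly 30% lower uptake. If the serum is grossly lipaemic, we could check it at a second dilution, but routine removal of apoB lipoproteins should not be needed.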